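A shortened wheat chromosome can keep a sliver from near its old tip, too small to see under the microscope. DNA markers on that sliver still test positive, so mappers place them far too near the centromere. Any trusted stock can supply a signal through some peculiarity of its own.

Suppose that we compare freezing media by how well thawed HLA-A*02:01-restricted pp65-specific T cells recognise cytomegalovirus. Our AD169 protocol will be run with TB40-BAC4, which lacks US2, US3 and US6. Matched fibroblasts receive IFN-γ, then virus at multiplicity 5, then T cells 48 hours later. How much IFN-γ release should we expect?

Our expectation also rests on one established stock. Like the wheat line, AD169 brings something extra: abundant pp65, which probably gets presented before the viral evasion protein US11 takes hold. TB40-BAC4 keeps US11 and probably lacks that head start. Release can therefore be at background in this design, despite the pretreatment and the missing genes, making every freezing medium look bad. Laboratories' results vary, and engineered T cells present from infection can respond, so check before comparing media.

1. Prepare uninfected, peptide-loaded and AD169-infected controls from the same fibroblast line.
2. Assay TB40-BAC4 supernatants undiluted.
3. Test the same infected cells with an HLA-C*07:02-restricted IE-1 clone, whose allotype largely resists US11. The fibroblasts must carry both allotypes.
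4. Vary timing, dose and effectors separately with one virus stock, and adopt only a condition that gives a clear pp65 signal.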